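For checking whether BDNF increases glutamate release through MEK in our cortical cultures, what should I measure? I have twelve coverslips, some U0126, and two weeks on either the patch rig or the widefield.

Use the patch rig and measure miniature EPSC frequency and amplitude before and during BDNF. A frequency increase with unchanged amplitude, prevented by U0126, would support MEK-dependent enhancement of release.

1. Hold at -70 mV in 0.5 to 1 μM TTX and 10 μM gabazine, ideally at 14 to 21 days in vitro. Reject cells whose series resistance changes by over 20%.
2. Use two coverslips to establish the effect, recording five minutes of baseline and 15 minutes in 50 to 100 ng/ml BDNF. Use fresh aliquots, with 0.1 mg/ml BSA in all bath solutions to limit sticking.
3. Interleave the other ten, five with 10 μM U0126 and five with matched DMSO, present from 30 minutes beforehand. Record one cell per coverslip, since BDNF effects can persist.
4. Compare the fold change between groups, and check raw baselines in case U0126 alters release itself.

Fix the coverslips immediately afterwards and stain for phospho-ERK to confirm inhibition. Five per group from one culture is a pilot, and frequency can also rise through synapse unsilencing, so follow up with paired-pulse recordings and a second inhibitor such as PD0325901.

The widefield is better if your cultures already express iGluSnFR or vGlut1-pHluorin, which report release more directly. If you aren't yet patching reliably, use FM4-64 destaining with field stimulation, though that includes inhibitory terminals.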